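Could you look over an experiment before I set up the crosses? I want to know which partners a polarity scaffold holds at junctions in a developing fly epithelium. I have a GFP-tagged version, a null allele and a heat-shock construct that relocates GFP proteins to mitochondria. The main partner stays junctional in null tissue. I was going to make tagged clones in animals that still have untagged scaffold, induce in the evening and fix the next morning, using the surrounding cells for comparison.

Fix the moment induction ends, and measure outward from each clone before choosing any cells as controls. Trapping the tagged pool can disrupt complexes even with untagged scaffold present. A partner may be released, in neighboring cells too, and return within an hour. Your overnight wait would miss that, and the null need not show it, possibly because the tissue adapts.

1. Put the tagged scaffold in both null and untagged backgrounds. Stain for where the untagged protein ends up, since a normal western band does not establish function.

2. Induce quickly. For pupae, use 90 to 120 minutes at 38°C, as longer shocks can kill them. RNAi is too slow to substitute. Raise leaky stocks at 18°C, and include uninduced, heat-only and effector-without-target animals.

3. Collect at time zero and every hour afterward. Score membrane association and asymmetry separately, because a returning partner can be spotty and unpolarized.

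4. Measure cytoplasmic intensity with a fixed-size circle that excludes membranes, moving cell by cell away from each side of the clone. Average within each specimen and take reference cells where the profile reaches baseline. Keep the sides apart, since spread in one direction suggests a relay across junctions.

5. Photobleach several partners and calculate stable amount as prebleach intensity × (1 − normalized recovery plateau). One may lose stability while another initially seems fine.

6. Repeat with an independent tool, such as an inducible protease and a cleavable scaffold. Verify that total partner levels, E-cadherin and the cytoskeleton are unchanged, to rule out degradation or general damage.

The evidence for dominance comes from Dishevelled in the pupal wing with one endogenous copy. Vary your ratio of tagged to untagged protein, and time recovery for each tool. If your protein works outside multivalent assemblies, the untagged pool may well rescue.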